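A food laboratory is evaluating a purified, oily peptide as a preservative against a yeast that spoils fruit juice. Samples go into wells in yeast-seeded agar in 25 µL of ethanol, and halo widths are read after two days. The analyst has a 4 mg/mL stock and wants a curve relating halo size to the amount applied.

A halo ends where diffusing peptide just prevents growth. Let S be the effective source concentration and C the yeast's inhibitory threshold. Diffusion gives approximately w² = k ln(S/C), where w is halo width and k is a constant. There is no halo when S is below C.

If S tracks the load, halos widen. If S stops at the solubility limit, they plateau. But nothing in the equation guarantees that S/C never falls. Aggregation might lower S, or a protective response might raise C. These explanations are untested, but antibacterial halos from a hydrophobic peptide can vanish tenfold above their best dose. That evidence is limited and does not establish the same in yeast.

The curve must therefore be measured before its shape is chosen. Apply 0.05, 0.5, 5, 50 and 100 µg at constant volume, with an ethanol control. Halve and double around the widest halo until both limits are bracketed, and recheck heavy blanks against an inhibitory dilution. Report the limits and peak, keep all zeros, and fit only the ascending part.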